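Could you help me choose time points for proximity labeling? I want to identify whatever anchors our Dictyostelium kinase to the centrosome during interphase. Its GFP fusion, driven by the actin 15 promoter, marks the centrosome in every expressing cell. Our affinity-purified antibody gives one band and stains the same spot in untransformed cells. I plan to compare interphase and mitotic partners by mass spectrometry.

First establish that there is an interphase pool to anchor. Overexpression can make a brief visitor look permanent, while even a single-band antibody may recognize a similarly sized, permanent centrosomal protein. Their agreement therefore validates neither result.

Knock mNeonGreen into the endogenous locus without adding a promoter, check that the line grows and divides normally, and film it through division alongside red tubulin. If it is dim, use tandem mNeonGreen and leave expression alone. Choose labeling times from those movies, and pursue an interphase anchor only if they support interphase residence.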